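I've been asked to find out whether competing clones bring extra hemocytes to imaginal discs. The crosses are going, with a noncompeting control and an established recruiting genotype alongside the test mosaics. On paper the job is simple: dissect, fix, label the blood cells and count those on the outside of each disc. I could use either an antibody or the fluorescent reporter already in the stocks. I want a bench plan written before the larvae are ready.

What will actually be left on a disc when I look at it? That depends on the washes. With none, I'd mostly be scoring whichever bystanders came along from the hemolymph. After a rough staining run, I might have nothing to score. I need the middle ground, where bystanders leave and recruits stay. If controls empty faster, the assay is doing its job.

That favors the reporter, since antibodies would commit me to many extra buffer changes. Fixation will be 4% paraformaldehyde for half an hour at room temperature. In a pilot, I'll pull control and established recruiting discs before washing and after each of five 10-minute rounds of PBS with 0.1% Tween-20 on a slow rotator. I expect three or four rounds to give tight, low control counts without clearing the positives. Reports from other groups conflict, so the pilot also tests whether that window exists here.

The chosen schedule then stays the same for separate experimental discs. I'll record its rounds, timing and agitation, call the counts wash-resistant, and measure nuclear area as a second check for flattened cells.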